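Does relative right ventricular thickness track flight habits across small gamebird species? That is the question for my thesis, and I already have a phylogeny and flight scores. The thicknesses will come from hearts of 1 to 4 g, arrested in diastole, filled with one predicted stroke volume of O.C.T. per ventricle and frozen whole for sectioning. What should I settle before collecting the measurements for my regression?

One stroke volume seems a cautious fill, but it can burst the right ventricular wall as the heart freezes. Torn hearts must be excluded, and if thinner walls fail more often, your regression inherits that bias.

Halve the dose to 0.0875 × M^1.05 mL per ventricle, with M as heart mass in grams. Your range needs about 0.09 to 0.38 mL, enough to define the chambers. Support across species is limited, so inspect frozen spares of each, reduce the fraction if tears appear, and then apply a common fraction to every species.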